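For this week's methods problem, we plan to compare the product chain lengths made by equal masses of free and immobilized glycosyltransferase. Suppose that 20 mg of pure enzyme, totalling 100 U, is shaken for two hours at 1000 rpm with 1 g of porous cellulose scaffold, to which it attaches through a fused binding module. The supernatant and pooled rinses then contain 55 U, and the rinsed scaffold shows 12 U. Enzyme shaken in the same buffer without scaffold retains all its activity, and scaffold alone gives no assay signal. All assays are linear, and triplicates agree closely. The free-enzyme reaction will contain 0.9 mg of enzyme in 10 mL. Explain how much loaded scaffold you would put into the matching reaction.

Start with the usual subtraction. The enzyme has 5 U per mg, and 45 U is missing from the liquid, suggesting 9 mg bound per gram. You would then use 100 mg of scaffold, and interpret its 12 U per gram as about 27% retained activity.

That calculation assumes that activity left the liquid only because protein bound. Suppose instead that just 2.4 mg bound and stayed fully active, while 6.6 mg was inactivated and ended up in the supernatant and rinses. You would again measure 55 U in the liquid and 12 U on the scaffold, but you would need 375 mg to supply 0.9 mg of enzyme.

Can the controls distinguish these cases? The scaffold blank excludes background signal, while linearity and close triplicates exclude assay saturation and scatter. None of them locates inactive protein. The enzyme shaken alone seems more decisive, since it shows that buffer, time and shaking are harmless by themselves. However, that tube lacks a gram of solid moving at 1000 rpm. Collisions, rubbing and transient surface contacts could unfold enzyme without retaining it, and this damage would occur only with scaffold present.

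That is a risk and has not been demonstrated. Slow diffusion through pores or unfavourable orientation could equally make 9 mg of bound enzyme show only 12 U, so choosing 375 mg from the bound activity is no better justified. I am sure that these measurements cannot settle the loading, and the nearly fourfold uncertainty matters because the ratio of enzyme to acceptor can itself change chain length.

I would therefore measure the protein on a weighed portion of the rinsed scaffold, using acid hydrolysis and amino acid analysis with unloaded scaffold as the blank. This counts enzyme whether or not it is active. Then divide 0.9 mg by the measured loading in mg per gram to get the grams required. Expect roughly 100 to 375 mg, and use 100 mg only if the measurement actually returns 9 mg per gram.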